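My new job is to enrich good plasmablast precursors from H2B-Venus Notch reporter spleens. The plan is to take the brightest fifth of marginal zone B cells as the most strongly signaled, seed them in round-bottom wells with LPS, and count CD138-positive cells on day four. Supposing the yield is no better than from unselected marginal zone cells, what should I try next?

I would be selecting on a proxy that might itself vary with readiness to change state. When that happens, stricter selection can discard the very cells one wants.

A tighter Venus gate risks exactly this. Around half of marginal zone cells are dim yet rich in the Notch target Hes1, and their higher Irf4, Blimp1 and Ki-67 suggest better priming. I could throw them away and conclude that Notch history is irrelevant.

Venus doesn't simply record signaling minus dilution. Even within a generation, more differentiated cells are more often dim, for reasons still unsettled. Next, then, I'll gate at the histogram's valley, keep both fractions, and check Hes1 in each. I'll add a far-red division dye, seed equal numbers separately, and compare CD138 at matched divisions, where the dim founders should do better if they really are primed.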